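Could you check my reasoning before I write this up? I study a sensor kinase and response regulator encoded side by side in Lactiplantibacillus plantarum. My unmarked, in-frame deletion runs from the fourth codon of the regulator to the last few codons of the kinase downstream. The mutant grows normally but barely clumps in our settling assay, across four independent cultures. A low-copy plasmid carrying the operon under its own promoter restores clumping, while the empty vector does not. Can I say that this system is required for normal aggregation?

Yes, for the conditions you tested. This kind of claim is doubtful when it rests on strains that each lack just one partner. The remaining kinase might phosphorylate another regulator, or the remaining regulator might pick up phosphate with nothing to switch it off. Either could produce a defect that complementation cures, even if the cell can manage without the system.

Your deletion spans both coding sequences, so neither protein remains to cause trouble. The usual reading of a knockout and its rescue holds, and you need no further mutants for this claim.

1. Present the wild type with empty vector, the mutant with empty vector and the complemented mutant, assayed together from matched starting densities.
2. Report the defect and the rescue as differences with confidence intervals, using independent cultures as replicates.
3. Include the growth curves and state the deletion boundaries, so that readers can see what was removed.

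Then write that the system is required for normal aggregation in this medium. Leave open whether it controls the relevant surface components directly.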